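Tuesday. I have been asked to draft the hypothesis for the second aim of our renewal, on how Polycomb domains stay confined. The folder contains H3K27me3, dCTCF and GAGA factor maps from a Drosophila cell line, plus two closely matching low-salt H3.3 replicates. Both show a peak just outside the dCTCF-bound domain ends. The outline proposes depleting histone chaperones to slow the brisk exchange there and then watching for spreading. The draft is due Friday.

What tells me that exchange is brisk? I have only H3.3, which reflects which variant gets deposited as well as how long it stays. Matching replicates make the enrichment believable without making it a rate.

Worse, this is a class of site where the usual relationship reverses. Metabolic labeling puts turnover at dCTCF boundaries below that of neighboring chromatin. We could spend years trying to slow something that is already slow.

I will write: "H3.3 is enriched beside dCTCF-bound boundaries, where existing labeling data indicate locally reduced turnover." I should add that this rests on averages from a single fly line and does not establish what confines a domain.

The first experiment therefore becomes CATCH-IT labeling of new histones in our own cells. I will align and orient the transitions, split them by proteins bound within 1 kb, and compare label at the H3.3 summit with its flanks. GAGA factor sites should be high in both assays. I also need to budget for nucleosome mapping, in case depletion explains the dip. The chaperone work must depend on that outcome.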